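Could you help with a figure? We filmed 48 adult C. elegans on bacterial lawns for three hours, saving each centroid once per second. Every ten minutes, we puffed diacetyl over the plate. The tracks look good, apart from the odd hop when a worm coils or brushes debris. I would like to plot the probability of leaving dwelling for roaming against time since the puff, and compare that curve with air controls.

Those hops matter, because your curve counts switches. In a Gaussian hidden Markov model, one extreme frame can force a switch even after log transformation, so puff-evoked twitches could pass for roaming. Student's t emissions limit that frame's influence.

Flag reversals where successive velocities satisfy v₁·v₂ < 0. Skip turning angle, which is noisy in slow worms. Compute speed and acceleration |v₂−v₁|/Δt, using |v₂+v₁|/Δt at reversals, since their correlation helps identify dwelling. Transform both by asinh(value/noise), measuring noise on an immobilized worm.

Give each state a reversal probability and a bivariate t density with ν = 5 and scale matrix 0.6 times the covariance. Fit both treatments together, starting from one state split by speed. Iterate forward-backward and weighted-moment updates with covariance shared and switching probability fixed at Δt/τ, trying τ = 300 s. After convergence, run one unconstrained pass.

Confirm that refitting time-shuffled features largely abolishes switching. Then align dwelling exits to puffs, dividing by the number of worms dwelling just beforehand. Repeat with τ = 86,400 s and report both curves, because switch counts can change severalfold.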